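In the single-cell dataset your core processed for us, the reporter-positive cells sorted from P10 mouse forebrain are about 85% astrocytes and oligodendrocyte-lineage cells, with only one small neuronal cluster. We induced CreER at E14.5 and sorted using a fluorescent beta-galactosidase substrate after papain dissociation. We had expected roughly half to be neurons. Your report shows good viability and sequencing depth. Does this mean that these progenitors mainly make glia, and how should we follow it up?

No, not on this evidence. My best bet is that neurons were lost during preparation. By P10, they survive dissociation and sorting much less well than glia, and hypotonic substrate loading, if used, adds stress. Our viability and depth figures describe only the cells that survived.

The sort may also be biased, because lacZ signal can be weak in neurons and endogenous lysosomal beta-galactosidase can make unlabeled cells look positive. A real glial majority remains possible, since glial precursors keep dividing after birth and an E14.5 pulse misses neurons born earlier.

The quickest test is to section three or four identically induced P10 brains and stain for beta-galactosidase with NeuN, Sox9 and Sox10. Count systematically across the region you dissected. If about half the labeled cells are neurons, the preparation or sort is responsible. If glia dominate there too, try an earlier pulse and confirm with a strong reporter such as Ai14 before concluding that these progenitors are mainly gliogenic. If your reporter is R26R, it may miss some neurons in certain lineages. Evidence for this is mixed, so check against a neuronal Tau reporter at the same age if neurons remain scarce.

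For the next sequencing run, I would use a Cre-dependent nuclear tag such as Sun1-GFP and sort nuclei, which largely avoids neuronal loss. If you must keep lacZ, set gates using a substrate-treated, lacZ-negative littermate, and sequence an unsorted aliquot to see whether neurons are already missing. Your current data remain useful for describing the glia, but take lineage proportions from sections.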